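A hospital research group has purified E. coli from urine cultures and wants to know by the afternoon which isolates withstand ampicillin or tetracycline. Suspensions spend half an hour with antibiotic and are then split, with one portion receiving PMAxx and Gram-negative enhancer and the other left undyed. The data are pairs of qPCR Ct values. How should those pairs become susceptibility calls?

Each Ct reflects the DNA still amplifiable after dye has entered permeable cells. If a fraction f escapes the dye and product doubles each cycle, then ΔCt = Ct with dye − Ct without dye = −log2(f).

Death appears nowhere in this equation. The fraction depends jointly on strain, drug and enhancer. Ampicillin plus enhancer can make f tiny even in resistant cells, mimicking susceptibility. Live and heat-killed controls contain no drug, so they cannot measure that interaction. Conversely, tetracycline without enhancer can leave f high in susceptible cells.

It follows that each drug needs its own calibration. Run known resistant and susceptible strains, exposed and unexposed, with no dye, dye alone, and dye plus enhancer. Choose the condition where exposed resistant cells keep a live-like ΔCt and susceptible cells give a larger one. Expect dye alone for ampicillin and added 1× enhancer for tetracycline.

Include both exposed strains in every run, calling it indeterminate if either fails. This pattern rests on little evidence, so check calls by broth microdilution.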